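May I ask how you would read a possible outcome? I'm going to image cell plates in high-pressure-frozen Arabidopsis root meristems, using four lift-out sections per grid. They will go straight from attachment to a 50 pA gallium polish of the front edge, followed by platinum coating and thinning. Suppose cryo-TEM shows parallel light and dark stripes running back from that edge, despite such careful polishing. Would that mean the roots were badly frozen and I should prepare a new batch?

Root lift-outs can still develop milling stripes, known as curtains, after a low-current polish with their tops bare. Your supposed result therefore wouldn't establish bad freezing. Capping, polishing at 1 nA and coating the face, used together, leave such sections continuously protected and nearly free of stripes. This hasn't gone equally well in every lab, so test it on your existing material.

Take about six 5 µm sections from one block and mount them on a single grid with silver-coated film. Polish half now, with the beam perpendicular to the grid and a cleaning cross-section set to 30 kV, 1 nA and 4 µm z-depth. Next, deposit organometallic platinum over all the tops for 20 seconds, with the injector perpendicular to the grid, and polish the remaining half the same way. Coat all the faces at 10° for 60 seconds, thin them identically, and assess gaps and stripes on coded cryo-TEM images.

If both halves are equally striped, look into the face coat, contamination and the roots themselves. If both are smooth, use either order. If capping first does better, switch to that sequence and carry on with this batch.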